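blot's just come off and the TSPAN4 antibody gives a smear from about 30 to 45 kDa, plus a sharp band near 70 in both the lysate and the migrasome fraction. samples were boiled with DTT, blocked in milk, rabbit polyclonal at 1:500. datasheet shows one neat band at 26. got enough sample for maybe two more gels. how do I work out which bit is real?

The smear is probably real, since TSPAN4 is glycosylated and runs above its predicted 26 kDa. The sharp 70 is more likely cross-reactivity, perhaps with albumin or keratin.

1. First, strip and reprobe this membrane with secondary alone, which costs no sample.
2. On gel one, run lysate with and without PNGase F, plus control and TSPAN4 knockdown lysates if you can. Real signal should collapse towards 26 kDa and fade with knockdown. Heat at 70 °C for 10 minutes, since boiling can aggregate tetraspanins, and try the antibody at 1:1,000.
3. Save gel two for the migrasome fraction, with and without PNGase F, beside a medium-only prep.

A shift only proves it's a glycoprotein, so knockdown is the decider. If neither band fades despite good mRNA knockdown, change antibody.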